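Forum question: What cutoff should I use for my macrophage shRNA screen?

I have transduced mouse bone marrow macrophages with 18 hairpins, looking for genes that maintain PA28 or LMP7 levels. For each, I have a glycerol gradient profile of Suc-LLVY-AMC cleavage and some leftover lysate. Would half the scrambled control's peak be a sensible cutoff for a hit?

Best answer: A fixed activity cutoff is the customary choice, but it could miss both kinds of hit. Macrophages lacking PA28α/β can retain almost their whole peak. When LMP7 goes, standard β5 takes its place, and cleavage has been described as lower, unchanged or higher. Nobody knows why.

Use your leftover lysate to blot all 18 samples for both PA28β and LMP7, and call depletion from the bands. Bear in mind that PA28β may miss selective PA28α loss or failed docking.

The PA28 evidence is thin and labs get mixed results, so put wild-type, PA28-knockout and LMP7-knockout cells through your exact protocol. Sum each peak and divide by the wild-type sum. Adopt an activity threshold only if the knockouts separate beyond replicate scatter, remembering that partial knockdowns may behave differently.

A weak PA28 band with an ordinary peak counts as a hit, as does a weak LMP7 band with any peak. If PA28 and activity both fall clearly, suspect another defect and blot for core α subunits.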